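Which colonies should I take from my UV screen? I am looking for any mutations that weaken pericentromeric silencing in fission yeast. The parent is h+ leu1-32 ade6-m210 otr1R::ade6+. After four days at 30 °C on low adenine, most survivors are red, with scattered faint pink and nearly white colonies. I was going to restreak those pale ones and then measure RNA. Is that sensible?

Yes, take the faint pink and nearly white colonies.

Going for the palest causes trouble when the endogenous allele is the ade6-DN/N deletion. There, even clr4∆ is distinctly pink, so someone collecting only whites passes over canonical heterochromatin mutants and may get chaperone or transcription mutants instead. Your genotype lists ade6-m210. With that missense allele, canonical mutants are themselves faint pink to nearly white, which is just the range you intend to collect.

Restreak your picks next to the red parent and clr4∆ in the same background. Reports on shade do not all agree across labs, and this plate will show whether the expected color holds for you.

Then carry on with the RNA work. RT-qPCR of the reporter will confirm that silencing is lost, provided your assay accounts for the transcript from ade6-m210. Adding tlh or cenH will identify general heterochromatin mutants, in which those transcripts rise strongly. Color separates the mutant classes poorly in your strain, but since you want any silencing defect, it is a suitable first filter.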